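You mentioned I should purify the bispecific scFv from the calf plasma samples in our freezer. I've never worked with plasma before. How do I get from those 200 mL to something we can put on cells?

I'd use Protein L capture, then Protein G to remove the bovine IgG that carries over from plasma, then size exclusion. Protein L needs a compatible kappa variable domain, so try 1 mL first, blotting the input, flowthrough and eluate to confirm binding and estimate yield.

1. Thaw the plasma at 4 °C, spin at 15,000 g for 30 minutes, and discard the pellet and floating fat.
2. Precipitate with 50% saturated ammonium sulfate to leave most albumin behind. Redissolve the pellet in PBS with 5 mM EDTA and filter to 0.45 µm. Avoid calcium, which can restart clotting.
3. Load a 5 mL Protein L column at 1 to 2 mL/min, keeping the flowthrough.
4. Wash with 10 column volumes of PBS plus 0.5 M NaCl, then PBS until the A280 settles.
5. Elute with 0.1 M glycine, pH 2.7, into a tenth volume of 1 M Tris, pH 8.5.
6. Exchange into PBS, pH 7.2, pass over Protein G and keep the flowthrough, since your scFv has no Fc. Check recovery, and IgG removal by ELISA.
7. Concentrate gently and run on Superdex 200 in PBS. Check fractions on a silver-stained, nonreducing 8% gel, since albumin complexes can elute with the dimer, and bovine kappa chains (50 kDa, or 25 reduced) with the roughly 55 kDa monomer. Pool the cleanest monomer and dimer separately and discard aggregates, since their activity can differ greatly.
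8. Sterile filter, then check purity, endotoxin and binding to both targets. Aim for under 0.1 EU/mL in the culture.

If Protein L doesn't bind, use immobilized antigen, or nickel resin for a His-tagged construct after removing EDTA and citrate. If you have plasma from a nonproducing calf, process it alongside as a negative control for the cells. Kappa chains may persist, so include antigen-negative cells too.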